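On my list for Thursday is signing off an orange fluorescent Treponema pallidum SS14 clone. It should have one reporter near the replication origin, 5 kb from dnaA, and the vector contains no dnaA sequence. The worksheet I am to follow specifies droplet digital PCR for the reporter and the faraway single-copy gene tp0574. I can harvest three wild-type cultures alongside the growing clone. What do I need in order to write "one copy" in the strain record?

I need a closer reference. Against tp0574, a single insert here in SS14 reads high by about one-third to two-thirds, so I could record a duplication that isn't there. Nearby dnaA takes away most of that excess. I'll digest to separate tandem copies, sparing the targets, and calculate reporter concentration over dnaA concentration. The native insertion site over dnaA in my three wild-type cultures will give the acceptable range. I'll sign off if the clone fits that range, lacks vector backbone and shows the right structure by whole-locus sequencing.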